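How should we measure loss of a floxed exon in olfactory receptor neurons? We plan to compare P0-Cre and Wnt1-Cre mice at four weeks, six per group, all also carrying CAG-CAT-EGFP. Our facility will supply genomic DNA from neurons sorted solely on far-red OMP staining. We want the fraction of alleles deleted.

Two drivers with one reporter raises the question of a shared blind spot. In yeast toxin tests, for instance, clearing, death staining and colony counts can all miss a change in cell shape, because all depend on inhibition or death. Similarly, CAG-CAT-EGFP can miss neurons with both drivers, though P0-Cre with ROSA26-lacZ labels some. Findings vary, so people scoring fluorescence should check their reporter.

But the reporter can only mislead if the measurement passes through it. Yours neither selects the cells nor supplies the signal. Use ordinary quantitative or digital PCR for the exon, normalise to an unaffected locus, and calculate the loss relative to Cre-negative floxed neurons.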